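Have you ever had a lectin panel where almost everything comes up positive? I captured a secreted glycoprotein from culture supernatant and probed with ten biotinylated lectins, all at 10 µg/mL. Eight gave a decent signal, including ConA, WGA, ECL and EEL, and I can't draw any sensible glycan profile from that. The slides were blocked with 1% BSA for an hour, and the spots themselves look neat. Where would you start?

I'd start with a no-sample control, because the likeliest explanation is that the lectins are binding your capture antibody's own glycans. EEL is a useful warning: it prefers blood group B type structures, which most cultured lines shouldn't put on your protein.

On one slide, compare buffer, unconditioned medium and supernatant across the panel, and add a streptavidin-only well. Signal with buffer implicates the antibody. Oxidise its glycans with about 25 mM periodate for 30 minutes in the dark, block the aldehydes with a hydrazide, and confirm that it still captures. PNGase F treatment or F(ab')2 fragments are alternatives, though Fab glycans can remain.

Next comes too much lectin, since 10 µg/mL can reveal weak, irrelevant binding. Try 0.3, 1 and 3 µg/mL, and check that a competing sugar removes the signal, such as 200 mM lactose for ECL or methyl mannoside for ConA.

If unconditioned medium adds signal, suspect serum glycoproteins, and wash harder or collect serum-free. BSA can also carry glycoprotein contaminants, so switch to a carbohydrate-free blocker, particularly if it is in your spotting buffer or the area between spots glows.

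If those controls are clean, ask whether your protein is mannose-rich, especially if it comes from yeast. Such proteins can bind EEL and ECL as well as ConA without carrying galactose. This varies and the cause is unproven, so check with digests: signal lost after Endo H implicates high-mannose or hybrid glycans, while ECL signal lost after β1,4-galactosidase supports real galactose. Lactose competition can't distinguish them.

Some positives will survive, as ConA, WGA and ECL can all bind one heterogeneous glycoprotein. If background remains stubborn, purify the protein and run lectin blots, where the antibody and contaminants separate by size.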